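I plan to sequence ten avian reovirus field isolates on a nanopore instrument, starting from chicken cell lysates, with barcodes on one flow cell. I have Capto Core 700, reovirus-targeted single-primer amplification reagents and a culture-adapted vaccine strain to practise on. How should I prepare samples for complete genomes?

Your practice material differs from your real samples, and settings chosen on a stand-in inherit its advantages. Doses scaled from long polymers, for example, fail to clump coated beads with short ones, which possibly penetrate the coating. Your vaccine, perhaps through higher titer, could likewise endorse a preparation that fills the flow cell with chicken sequence.

With short reads, resin plus amplification typically leaves field isolates 1–5% viral, and host rRNA depletion usually lifts them past 50%. I would expect similar on nanopore, though that needs checking. Between extraction and reverse transcription, digest chicken 18S, 28S and mitochondrial RNAs using DNA probes and RNase H, then apply DNase I and beads. Confirm the viral share on two field isolates before loading all ten.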